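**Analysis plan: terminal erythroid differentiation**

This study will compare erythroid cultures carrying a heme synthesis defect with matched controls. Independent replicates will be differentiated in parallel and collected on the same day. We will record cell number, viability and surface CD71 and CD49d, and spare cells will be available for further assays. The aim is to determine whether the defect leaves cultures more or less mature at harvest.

Surface signals arise from both maturation and metabolic state, so heme deficiency with iron loading may lower both markers in immature cells. We will therefore not count their agreement as confirmation. Blinded May-Grünwald-Giemsa cytospins, staged by nuclear condensation and size, will set the direction. We will restage after bypassing the defect where possible, using 1 mM 5-aminolevulinic acid for ALAS2 deficiency. If mutants lag, earlier control harvests that look no more mature will replace marker sorting. Because evidence for the reversal is narrow, we will report both readouts and any disagreement.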